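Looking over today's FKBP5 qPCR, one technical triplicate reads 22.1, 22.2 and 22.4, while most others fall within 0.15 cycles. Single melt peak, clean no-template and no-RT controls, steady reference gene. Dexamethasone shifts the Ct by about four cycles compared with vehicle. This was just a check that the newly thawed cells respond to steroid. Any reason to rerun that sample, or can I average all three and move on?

Average all three and move on. Your mean Ct is 22.23 with a standard deviation of about 0.15 cycles, which is ordinary pipetting and instrument variation. It only stands out because your other triplicates are so tight.

- The 0.3-cycle range is within the commonly used limit of about 0.5 cycles for technical replicates.
- Dropping the 22.4 would move the mean by just 0.08 cycles, or about 6% in estimated expression, and you have no reason to exclude it.
- A four-cycle drop with dexamethasone and a steady reference gene means roughly 16-fold induction, assuming near 100% efficiency. That dwarfs the scatter.

The single melt peak and clean controls also support the result, so you can record that the thawed cells respond to steroid. I'd only rerun a sample like this if the replicates differed by well over half a cycle or an amplification curve looked abnormal, and the uncertainty could change the conclusion.

Note the passage number, dexamethasone dose, treatment time and fold induction as a benchmark for the next thaw, and go ahead with your experiment.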